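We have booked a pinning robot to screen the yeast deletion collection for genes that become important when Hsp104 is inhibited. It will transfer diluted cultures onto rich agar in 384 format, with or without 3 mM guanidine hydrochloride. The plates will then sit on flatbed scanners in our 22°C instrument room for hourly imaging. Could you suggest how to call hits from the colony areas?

Your scanners will hold small inocula at 22°C, where 3 mM guanidine can stall wild type itself. Its reputation for being harmless comes from work at 30°C. If the reference hardly grows, you cannot resolve mutants that grow worse.

Ideally, incubate at 30°C and bring plates out briefly for imaging. Otherwise, pin wild type and a few mutants onto 0, 0.5, 1, 2 and 3 mM, and grow them on the scanners. Use the screen's actual pins and dilution, since hand streaks understate the inhibition. Keep wild type on the same agar batch at 30°C as a check.

Existing evidence is qualitative and supplies no working dose for your room. Select the highest one giving dependable growth, and confirm that it cures a prion reporter passaged there. If none does both, inhibit Hsp104 genetically.

For each strain, calculate R = area with drug / area without at matched times, then rank by R(mutant) / R(wild type). Call a hit Hsp104-dependent only once deleting HSP104 in that strain recreates the defect without guanidine.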